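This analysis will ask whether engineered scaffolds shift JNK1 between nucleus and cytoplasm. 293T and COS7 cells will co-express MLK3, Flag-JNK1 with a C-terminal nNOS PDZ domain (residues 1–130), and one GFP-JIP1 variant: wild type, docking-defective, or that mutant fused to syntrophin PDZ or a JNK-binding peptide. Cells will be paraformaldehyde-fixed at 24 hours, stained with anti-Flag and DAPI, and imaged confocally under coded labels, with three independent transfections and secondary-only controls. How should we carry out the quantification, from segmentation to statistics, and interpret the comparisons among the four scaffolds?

A change in the nuclear-to-cytoplasmic Flag ratio will indicate scaffold-dependent redistribution of JNK1. With labels still coded, segment nuclei from DAPI and draw a perinuclear cytoplasmic ring, leaving a small gap at the boundary. Keep unsaturated, non-mitotic, intact cells within common GFP and Flag intensity ranges, aiming for roughly 50 per condition per transfection. Subtract secondary-only background and calculate each cell's log ratio of mean intensities. Average within transfections (n = 3), then analyse each cell line by ANOVA blocked by transfection, reporting multiplicity-adjusted contrasts against the docking mutant with confidence intervals.

The PDZ domain could shift JNK1's baseline distribution, but every group carries the same JNK1 fusion, so it cannot by itself create differences among scaffolds. Its binding to the syntrophin version is the intended manipulation.

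The comparisons therefore stand. A lower ratio with wild type than mutant indicates docking-dependent cytoplasmic retention. A fusion that returns the ratio towards wild type restores retention, while one matching the mutant produces no detectable shift.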